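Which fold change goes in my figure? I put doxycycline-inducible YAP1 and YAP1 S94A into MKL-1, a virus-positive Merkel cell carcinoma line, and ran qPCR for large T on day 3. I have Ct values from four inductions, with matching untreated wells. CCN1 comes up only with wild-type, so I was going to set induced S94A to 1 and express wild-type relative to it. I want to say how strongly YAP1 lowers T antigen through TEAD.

Add an inducible GFP line in the same vector before making that figure. Flat CCN1 shows that S94A fails to activate a TEAD target, but the protein can still do other things. In virus-positive Merkel cells it can raise T antigen, and your ratio would count that rise as repression by wild-type.

Rerun all three lines together, with and without doxycycline. For each, take L = log2(induced/uninduced), then report two numbers:

W = L(YAP1) − L(GFP)

M = L(S94A) − L(GFP)

Test each against zero, two-sided. Expect W near −1, roughly a halving. Your planned comparison estimates W − M, so if S94A happened to raise the transcript by 50%, you would publish threefold repression for a twofold effect.

Negative W with zero or positive M supports TEAD dependence, though it does not show direct repression. Similar drops in both suggest a TEAD-independent effect or overexpression stress.

The mutant's effect is unexplained and has been examined in very few lines, so measure its size in yours and check it with a large T blot around day 6.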